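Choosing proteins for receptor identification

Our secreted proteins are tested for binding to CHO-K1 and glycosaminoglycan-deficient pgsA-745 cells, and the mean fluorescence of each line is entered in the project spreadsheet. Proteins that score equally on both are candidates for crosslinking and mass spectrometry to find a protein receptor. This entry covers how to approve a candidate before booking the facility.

1. Repeat the binding alongside anti-heparan sulfate (HS) flow cytometry on both lines. HS-positive cells can overrun even young mutant stocks within weeks, making an HS binder score equally.
2. Compare live-cell histograms with secondary-only controls, because averages conceal subpopulations.
3. If the mutant is mixed, plate 0.5–1 cell per well, stain single-colony clones and retest on a negative one. Repeating with the old stock repeats the error.
4. Approve the search only if equal, above-background binding persists with a uniformly negative mutant and positive parent. Otherwise, you may chase a nonexistent receptor.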